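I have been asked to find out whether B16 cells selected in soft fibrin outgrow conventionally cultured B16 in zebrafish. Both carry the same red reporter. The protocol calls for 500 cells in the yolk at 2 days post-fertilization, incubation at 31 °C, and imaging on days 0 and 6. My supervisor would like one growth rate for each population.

A rate drawn between those two days could make both populations look as though they never grew. By day 3, I should expect roughly 1.7 times the starting burden from conventional cells and 2.5 times from fibrin-selected ones, with both plunging by day 4. Day 6 would mix that growth with survival.

I cannot take this shape for granted, though. Other labs' experience is mixed, and yolk grafts may simply plateau or fade. I will therefore pilot both populations in yolk and perivitelline space, photographing them daily and noting larval age.

My burden measure, B, will be projected area times mean intensity, totaled over every deposit and checked against known cell doses. If the pilot peaks, I will lock in that day and give my supervisor two numbers per population: B(peak)/B(0) for net growth and B(final)/B(peak) for persistence. If it does not, B(final)/B(0) will do.

Any fall calls for dexamethasone and vehicle groups. Protection at a tolerated dose would favor host rejection, although it would not implicate T cells.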